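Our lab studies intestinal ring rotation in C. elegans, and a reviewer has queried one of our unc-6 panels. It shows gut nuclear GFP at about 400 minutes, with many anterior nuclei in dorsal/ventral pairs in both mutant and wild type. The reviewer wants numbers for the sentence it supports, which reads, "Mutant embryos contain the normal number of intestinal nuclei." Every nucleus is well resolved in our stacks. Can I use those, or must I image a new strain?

Your existing stacks will do. Nuclear images cause trouble in this system when a dorsal/ventral pair is taken as proof that a ring has turned. The cells may still lie left and right, which is how a severe netrin phenotype can appear slight. A claim about turning needs membrane-labelled boundaries judged against the midlines, plus time-lapse imaging to establish direction.

Your sentence concerns how many nuclei there are. A nucleus counts once wherever it sits within its cell, and your marker shows exactly the object being counted.

Match the embryos by stage, hide the genotypes, and check that each stack includes the whole intestine. Step through the optical sections and mark each nucleus once, because a projection can merge two that overlap. Then show the count for every embryo in both genotypes and state how many embryos you examined. If the counts agree, you have answered the reviewer. Keep the legend to nuclear number, as your sentence already does, and there is no reason to build another strain for this panel.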